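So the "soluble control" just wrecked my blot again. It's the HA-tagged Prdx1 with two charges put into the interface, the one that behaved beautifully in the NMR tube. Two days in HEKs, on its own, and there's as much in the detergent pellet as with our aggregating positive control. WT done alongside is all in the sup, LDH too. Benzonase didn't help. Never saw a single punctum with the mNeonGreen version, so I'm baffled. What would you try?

I'd lower the expression first, because the mutant is probably aggregating for real. Breaking an interface can cost stability that isn't missed in an NMR tube but matters over two days at 37 °C. mNeonGreen may keep it soluble, and small aggregates needn't form puncta. Your WT, LDH and Benzonase results argue against poor lysis or DNA trapping.

1. Transfect your usual dose, a third and a tenth, topped up with empty vector. Fractionate at 24 and 48 hours, loading equal cell equivalents.
2. Fractionate the mNeonGreen version alongside. If it is soluble at matched expression, the tag is protecting it. If it pellets, imaging missed the problem.
3. Check for oxidation, the next likeliest cause with Prdx1. Treat cells with 50 to 100 mM NEM in PBS for 10 minutes and include it during lysis. A smaller pellet points to disulfides forming during extraction, so keep the NEM.
4. Hold the purified protein at 37 °C for a few hours and spin it, or compare its melting curve with WT, to test stability directly.

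If it still pellets at low expression, retire it as the soluble control and use WT or HA-tagged GFP. If you specifically need the interface disrupted, try each substitution singly, checking both oligomeric state and solubility with the HA tag.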